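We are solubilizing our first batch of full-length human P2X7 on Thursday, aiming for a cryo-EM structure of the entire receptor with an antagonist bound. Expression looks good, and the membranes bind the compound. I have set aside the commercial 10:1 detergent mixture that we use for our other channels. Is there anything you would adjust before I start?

Replace that mixture with one giving final concentrations of 40 mM dodecyl maltoside and 17 mM cholesteryl hemisuccinate (CHS). Per milliliter of extraction, allow 20.4 mg detergent and 10.3 mg CHS Tris salt, and sonicate the stock until dissolved. Even the 8 mM CHS that suits rodent P2X7 can leave the human cytoplasmic domains invisible in an otherwise good map, and your premix supplies less still. The true minimum is unknown, so use 3D classification on your first images to see how many particles show the whole receptor.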